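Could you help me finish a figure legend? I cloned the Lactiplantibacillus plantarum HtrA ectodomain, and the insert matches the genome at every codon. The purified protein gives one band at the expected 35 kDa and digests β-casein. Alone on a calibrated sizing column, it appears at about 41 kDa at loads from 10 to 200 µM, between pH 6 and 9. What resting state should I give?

A hasty legend would call this a broken trimer, but Gram-positive HtrA ectodomains can be monomeric. Subunit counts do become suspect when they come from a catalytic Ser→Ala mutant, which may assemble differently from its parent. Your sequence is unaltered, and the protein is whole and active, so that concern does not arise and you need no further construct. Read the column as usual: 41 divided by 35 is about 1.2, which is reasonable for one flexible chain. Write that the substrate-free soluble ectodomain elutes as a monomer across the conditions tested.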